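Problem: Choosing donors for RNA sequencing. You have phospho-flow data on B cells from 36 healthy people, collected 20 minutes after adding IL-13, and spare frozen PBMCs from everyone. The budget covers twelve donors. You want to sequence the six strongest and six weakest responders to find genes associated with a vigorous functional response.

Action: Rerank before sequencing. Culture each donor's purified B cells for 24 hours with and without 20 ng/mL IL-13. Subtract the untreated percentage of live B cells positive for CD23 from the treated percentage, and choose the extremes of that difference. Keep pSTAT6 as supporting information.

Reason: People express varying amounts of a truncated IL-13Rα1 that permits STAT6 phosphorylation but suppresses later gene induction. A group selected for high pSTAT6 can therefore contain functional nonresponders, blurring your comparison. Donor evidence is limited, so plot both readouts to see whether yours disagree.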